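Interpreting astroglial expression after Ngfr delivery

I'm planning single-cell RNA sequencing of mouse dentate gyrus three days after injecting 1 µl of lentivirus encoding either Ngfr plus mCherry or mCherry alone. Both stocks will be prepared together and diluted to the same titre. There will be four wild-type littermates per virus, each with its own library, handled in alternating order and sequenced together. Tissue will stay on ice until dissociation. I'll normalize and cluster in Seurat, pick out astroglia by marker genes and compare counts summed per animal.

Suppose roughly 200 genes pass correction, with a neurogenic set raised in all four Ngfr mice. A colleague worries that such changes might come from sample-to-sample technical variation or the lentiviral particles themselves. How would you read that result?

The mCherry-only virus is what settles your colleague's worry. Injection and lentiviral particles do provoke glial responses at three days, but both groups receive the same volume and titre from stocks prepared together, so those responses are shared. Technical variation would have to track with Ngfr across separate animals, which alternating handling and joint sequencing make unlikely. Summing counts per mouse also means that the remaining sample-to-sample noise is included in your statistical test.

With roughly 200 genes passing correction and all four mice agreeing, I would read this as a real effect of Ngfr delivery, shifting dentate gyrus astroglia towards a neurogenic expression programme by day three.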